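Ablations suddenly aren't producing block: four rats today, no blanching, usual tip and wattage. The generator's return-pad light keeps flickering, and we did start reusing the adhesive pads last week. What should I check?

The reused pads are the likely culprit, so start with a fresh one. Their gel dries out and collects fur, raising resistance until the generator either cuts its output or delivers too little current to the tip. That fits both the flickering light and the missing blanching. Don't raise the wattage or bypass the alarm, because poor contact can burn the skin, and restored contact could give you an oversized cardiac lesion.

Before another rat, put raw chicken or a fresh carcass on a new pad and fire your usual tip at your usual setting. You want a steady normal indicator and a pale spot within a second or two. Then try one of today's pads. If only that one fails, you have your answer.

If a new pad also flickers, check the return cable, clamp and plug for dried gel, corrosion or looseness. Flex the cable near each end without firing, and replace it if the light responds. Confirm the pad type too, since contact monitoring needs a split pad with both halves on skin. If the light is steady but nothing blanches, clean or replace the tip, confirm the mode, then swap the handpiece and footswitch in turn. If all that fails, have the generator's output tested.

For the next surgeries, use a new pad per rat on closely clipped, dry skin across the back, keep prep fluid from running underneath, and tape the lead down so it can't lift an edge. If cost prompted the reuse, a reusable metal plate with conductive gel works well, provided your generator accepts one.

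Check today's four for burns at the pad site now and over the next few days, as these can appear late. Repeat their ECGs too, and don't count them as shams, since they may have partial lesions.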